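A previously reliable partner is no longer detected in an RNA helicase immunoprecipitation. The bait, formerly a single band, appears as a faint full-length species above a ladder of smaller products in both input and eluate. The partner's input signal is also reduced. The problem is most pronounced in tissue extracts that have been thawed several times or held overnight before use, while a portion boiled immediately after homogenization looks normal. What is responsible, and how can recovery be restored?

This is almost certainly proteolysis in the extract. The ladder in the input shows that cleavage precedes the IP, and the normal boiled sample shows that it happens after homogenization. Helicases often bind partners through flexible tails that are easily clipped, and the partner's weaker input signal suggests that it is being degraded too.

Start again with fresh or snap-frozen tissue, since damaged extracts cannot be rescued. Grind it under liquid nitrogen and thaw the powder directly into about ten volumes of ice-cold buffer containing a broad protease inhibitor cocktail at twice the usual strength. Add 1 mM AEBSF or PMSF just before use, as PMSF decays quickly in water. Check that you have about 10 µM E-64 and 1 µM pepstatin for cathepsins, and include 1 to 2 mM EDTA, or EGTA if the complex needs magnesium. Keep the pH at 7.5 to 8, where most lysosomal proteases are less active.

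Clear for ten minutes, bind to preloaded antibody beads for one hour at 4 °C, wash quickly with inhibitors present, and elute the same day. If you need a stopping point, store single-use portions of tissue powder at −80 °C, or freeze the finished eluate.

On the next attempt, blot samples boiled immediately, after clearing and after binding, which will show where any remaining damage occurs. Include the pellet, because freezing and thawing can also precipitate the partner. If the ladder persists, cut binding to 30 minutes and trim or rinse away blood and any gut or pancreatic tissue. For a nuclear helicase, isolating nuclei first removes much of the protease load.

If both proteins are intact but still fail to associate, the interaction may depend on RNA that is also being degraded, so add RNase inhibitor at 100 to 200 U/mL. The fallback is to crosslink fresh, minced tissue with 0.5% formaldehyde for ten minutes and quench with glycine before lysis, still with protease inhibitors.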